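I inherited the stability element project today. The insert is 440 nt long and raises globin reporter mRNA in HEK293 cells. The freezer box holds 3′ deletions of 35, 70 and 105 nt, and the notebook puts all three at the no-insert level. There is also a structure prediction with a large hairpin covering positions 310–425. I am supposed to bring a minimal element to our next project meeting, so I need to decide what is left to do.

The natural first move is to repeat the deletions and declare the tail essential. But all three leave some hairpin behind, and that stump might disrupt the core every time I repeat them. I need to remove it completely, so I'll clone ends at 305, 298 and 290, and also delete the next whole domain. Whichever reproducibly active construct is shortest sets my boundary, even with longer ones dead. I don't know how likely recovery is. If everything deeper stays inactive, I'll accept the boundary that the notebook implies.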